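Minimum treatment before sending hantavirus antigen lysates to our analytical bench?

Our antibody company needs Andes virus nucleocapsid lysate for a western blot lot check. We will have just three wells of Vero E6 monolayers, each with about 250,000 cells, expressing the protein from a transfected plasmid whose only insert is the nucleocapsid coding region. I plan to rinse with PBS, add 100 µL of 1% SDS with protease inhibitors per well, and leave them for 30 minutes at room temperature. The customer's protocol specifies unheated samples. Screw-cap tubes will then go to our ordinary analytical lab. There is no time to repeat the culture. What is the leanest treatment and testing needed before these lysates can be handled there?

The treatment required depends on whether anything infectious can be present. Lysate from an Andes virus infection would need validated inactivation before leaving containment, and an unheated detergent step could not simply be assumed adequate. Here the cells receive only a plasmid encoding nucleocapsid.

The strongest case for a hazard is that nucleocapsid binds RNA and assembles into complexes, some of which might survive without heating. Infectious hantavirus, however, requires three genome segments with their terminal sequences, the polymerase and the envelope glycoproteins. One coding region cannot supply these, and Vero E6 cells do not provide them. Any surviving complexes are therefore noninfectious. An infectivity assay would have no virus to detect, and a nucleocapsid PCR would merely find the plasmid or its transcript.

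What remains is the ordinary hazard of an established primate cell line, together with the adequacy of lysis. Each well holds roughly 50 to 100 µg of protein and receives 1 mg of SDS, a large excess over the approximately 1.4 grams bound per gram of protein. A rinsed monolayer presents little barrier to penetration, so 30 minutes at room temperature is ample to destroy the cells.

Released DNA may make the lysate viscous, but this is a familiar pipetting nuisance with no bearing on transfer. Proteolysis is limited by the detergent and inhibitors. Unheated nucleocapsid might retain some oligomers on the blot, but those are the conditions the customer wants tested, and heating would take irreplaceable samples outside that specification.

Proceed as planned: rinse with PBS, add 100 µL of 1% SDS with protease inhibitors per well, leave for 30 minutes at room temperature, and send unheated in screw-cap tubes for routine handling. No additional inactivation or release testing is needed. Confidence is very high, because this system cannot produce Andes virus.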